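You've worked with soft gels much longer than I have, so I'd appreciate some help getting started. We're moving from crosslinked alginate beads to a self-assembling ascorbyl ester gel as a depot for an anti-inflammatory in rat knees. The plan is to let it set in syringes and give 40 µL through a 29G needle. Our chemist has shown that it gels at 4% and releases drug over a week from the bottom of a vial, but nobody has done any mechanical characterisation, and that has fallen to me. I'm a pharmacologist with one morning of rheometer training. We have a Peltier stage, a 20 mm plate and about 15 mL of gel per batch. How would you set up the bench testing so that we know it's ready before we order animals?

Test gel that has passed through the needle, because it may not reset afterwards. Even a fibrous gel that flows and heals at 100% strain may barely recover from injection, which is far harsher.

1. Set it in the actual syringes, using your intended sterile preparation. Weigh ten 40 µL shots, aiming for ±10% without clogging or liquid emerging first, and assay their drug content.
2. At 37 °C, use roughened plates, a solvent trap and a 0.5 mm gap (about 0.2 mL). Sweep 0.01 to 100% strain at 1 Hz.
3. At a strain where G′ was flat, follow fresh loadings of injected and uninjected gel for 30 minutes, in triplicate, comparing their final G′. G′ should exceed G″ within minutes and stay higher up to 40 °C.
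4. Repeat release with 40 µL shots in warm simulated synovial fluid, expecting it to be faster.

Order animals once three batches pass. If injection fails, try 27G or less gelator.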